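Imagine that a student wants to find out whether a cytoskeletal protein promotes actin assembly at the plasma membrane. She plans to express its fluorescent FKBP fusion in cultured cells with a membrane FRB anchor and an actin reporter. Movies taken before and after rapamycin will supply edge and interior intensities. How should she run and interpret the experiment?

An unchanged actin signal can come from either an inactive protein or one that never reached the membrane.

Why might the protein fail to arrive? The actin network can restrict it. In HeLa cells, rapamycin brings free FKBP to Lyn11-FRB in minutes, yet hardly moves FKBP-tagged DAAM1 in an hour. Adding latrunculin A permits recruitment. This is not established for other proteins, so she needs to test hers.

What should her first dish contain? It should contain cells expressing the anchor, her fusion and differently colored free FKBP, treated only with 1 µM rapamycin. Sufficient movement of the fusion means her original plan stands. No movement in either color means troubleshooting the drug or anchor.

What if free FKBP alone relocates? She should try 500 nM latrunculin A in that dish. If the fusion still stays behind, she should investigate tag accessibility and other attachments. If it relocates, she should use both drugs, wash into latrunculin-free medium with 1 µM rapamycin, and immediately film regrowth alongside cells pulsed and washed without rapamycin.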